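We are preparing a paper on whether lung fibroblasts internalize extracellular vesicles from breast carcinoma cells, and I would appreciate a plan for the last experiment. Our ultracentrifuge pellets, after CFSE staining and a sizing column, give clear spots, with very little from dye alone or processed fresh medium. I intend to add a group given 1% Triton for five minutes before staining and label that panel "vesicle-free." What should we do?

Protein aggregates and vesicles that survive Triton can both carry CFSE through a sizing column, so your new panel could stay nearly as bright despite clean blanks. Evidence is limited, so check before labeling it.

Compare treated and untreated eluates by fluorescence, particle counts, and electron microscopy. If bilayers survive, try more detergent and time. If fluorescent particles lack bilayers, try a density gradient. Then image equal volumes from equal inputs. A large drop supports a detergent-sensitive source. Persistent spots leave vesicle uptake unresolved and should be reported as cell-associated CFSE-labeled material.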